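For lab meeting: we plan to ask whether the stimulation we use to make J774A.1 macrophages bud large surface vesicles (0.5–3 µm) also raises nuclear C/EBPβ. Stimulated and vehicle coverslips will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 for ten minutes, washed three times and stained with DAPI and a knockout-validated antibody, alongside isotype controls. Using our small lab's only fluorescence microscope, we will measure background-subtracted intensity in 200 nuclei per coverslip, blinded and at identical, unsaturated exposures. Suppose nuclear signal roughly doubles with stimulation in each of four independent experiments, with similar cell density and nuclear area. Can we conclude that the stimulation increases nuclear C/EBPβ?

Nuclear immunofluorescence tracks protein abundance when fixation retains the protein, the antibody is specific and the nuclei are optically comparable between conditions. I need to work out whether budding upsets any of that.

Triton and repeated washes could well strip or collapse the surface vesicles. That would matter if I were counting them or measuring their cargo, but my readout is a DNA-binding protein crosslinked inside the nucleus, for which this preparation is routine. I am also comparing coverslips by treatment, so I don't need to recognise which cells budded.

Macrophages have Fc receptors, and activation can change both nonspecific binding and autofluorescence. Knockout validation supports the antibody's specificity, while the isotype controls would expose a stimulation-dependent rise in either kind of background.

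Geometry deserves more thought, since budding cells may round up and our one microscope may be widefield. Smaller nuclei could concentrate the same amount of protein, but nuclear area is similar. Out-of-focus cytoplasm or surviving vesicles could add light over the nucleus. However, C/EBPβ is predominantly nuclear, and even a 3 µm vesicle covers only about a tenth of a nucleus roughly 10 µm across. Overlying material would have to be implausibly bright or abundant to double the background-subtracted signal.

Similar density argues against a crowding effect, and blinding with identical, unsaturated exposures deals with selection and acquisition bias. The 200 nuclei on a coverslip are not independent replicates, but the doubling recurs in four independent experiments, which are the units I would analyse.

I see little risk that an artefact explains this result, so I would go ahead as planned and, given that doubling, conclude that the stimulation increases nuclear C/EBPβ.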